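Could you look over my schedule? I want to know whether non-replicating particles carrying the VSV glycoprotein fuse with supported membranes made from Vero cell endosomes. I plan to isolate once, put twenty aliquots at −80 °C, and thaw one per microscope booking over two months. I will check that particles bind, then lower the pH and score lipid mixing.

You could wrongly conclude that these particles bind but cannot fuse. With HEK293T endosomes and Lassa pseudovirions, freezing at −80 °C produces malformed membranes that dock normally yet support no fusion, so a binding check misses it. Don't assume Vero endosomes are spared. Refrigerated HEK293T stock lasts two weeks, losing about a quarter of its activity, but yours may keep differently. Store yours at 4 °C and start with fresh material. At every booking, inspect the membranes and measure the fraction of docked particles fusing in an untreated control. Isolate again by two weeks, or sooner if that control falters.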